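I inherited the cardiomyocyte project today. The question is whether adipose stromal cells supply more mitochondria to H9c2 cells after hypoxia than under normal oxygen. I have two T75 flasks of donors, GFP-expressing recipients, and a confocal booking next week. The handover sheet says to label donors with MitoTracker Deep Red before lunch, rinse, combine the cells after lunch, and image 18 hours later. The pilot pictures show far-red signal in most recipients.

Only a lunch break separates staining from mixing. The donors are probably still losing dye at that point, however well they were rinsed, so the recipients in those pictures may just have stained their own mitochondria. Real transfer could be buried underneath. Above all, I need to put a full day between labeling and co-culture.

On Monday I will give each attached flask 10 mL of complete medium containing 100 nM dye for 20 minutes at 37°C. After a thorough PBS rinse and five washes with 10 mL growth medium, the cells get 12 mL of dye-free medium for 24 hours. Overnight is the least I would accept, and the timing must match across repeats.

On Tuesday I will pour off that medium, rinse with PBS, trypsinize, neutralize and centrifuge. The pellet gets two more 10 mL washes in medium before I count it and plate one donor per recipient.

Is a day enough for these cells? The evidence is limited to imaging of one dye in a few cell types, so I should check. I will rest donors for 1, 6, 16 or 24 hours, then suspend them over recipients in 0.4 µm inserts for the whole 18 hours. From each percentage of positive recipients, I will subtract the percentage seen with unstained donors. I want that difference close to zero on our confocal, with median fluorescence unmoved and donors still bright despite any division. An insert control then goes into every experiment.

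That still leaves dye slipping through direct contacts. I will look through the stacks for separate labeled organelles inside recipients, treating an evenly lit network as likely leakage, and try to catch mitochondria moving by time-lapse. If hypoxia seems to matter, I will repeat the key experiment with a mitochondrially targeted fluorescent protein.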